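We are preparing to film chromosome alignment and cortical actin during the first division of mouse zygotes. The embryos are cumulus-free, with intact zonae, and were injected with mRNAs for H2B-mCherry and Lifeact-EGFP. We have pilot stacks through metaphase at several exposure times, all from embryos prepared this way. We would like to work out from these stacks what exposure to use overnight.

Begin with what a pixel records. Below saturation and at fixed illumination, its value is approximately I = B + kNt. Here B is background, N is the number of fluorescent molecules in the sampled volume, t is exposure time, and k combines excitation and detection efficiency.

Preparation enters through N. When mouse zygotes take up SPY555-DNA and SPY620-Actin from the medium, labeling is reportedly much stronger if the zona pellucida has first been dissolved in acid Tyrode's. That qualitative observation, from one laboratory, is a reason to try removal before spending more light on dye-stained zygotes.

These embryos, however, translate their labels from injected mRNA. N depends on the amount injected and on protein synthesis, maturation and turnover. No label has to enter from the medium, so leave the zona on and derive the exposure as usual.

1. Select an unsaturated pilot stack with exposure t₀. In each channel, measure B beside the embryo and the peak value P in the brightest relevant structure. Use metaphase for H2B, since condensation concentrates the signal.
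2. Subtract background to obtain the signal rate, r = (P − B)/t₀. Use the brightest embryo, because it will saturate first.
3. Choose a ceiling C comfortably below the detector limit, allowing for reporter accumulation overnight. If background is mostly a fixed detector offset, requiring B + rt ≤ C gives t ≤ (C − B)/r.
4. Within that bound, take the shortest exposure that still resolves chromosomes and cortex in the dimmest embryo you need. Anything longer adds avoidable light.
5. Run the intended time course and compare division timing and cleavage with injected siblings spared the fluorescence imaging. Include uninjected siblings to check the injection and reporters themselves.

Because the pilot and experimental embryos share one preparation, the resulting settings can be used for the overnight run.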